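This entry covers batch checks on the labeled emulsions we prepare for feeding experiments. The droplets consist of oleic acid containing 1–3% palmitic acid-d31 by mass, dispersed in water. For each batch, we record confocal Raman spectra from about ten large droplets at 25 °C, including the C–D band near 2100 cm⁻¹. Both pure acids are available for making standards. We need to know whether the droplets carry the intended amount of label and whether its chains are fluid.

Use ordinary standards of palmitic acid-d31 in oleic acid.

1. Confirm that the standards suit the sample. Fatty acid mixtures fall short for the ordered droplets of palmitate-loaded cells, probably because the acids mix incompletely at high palmitic content. That work calls for the phospholipids DPPC-d62 and DOPC. Our droplets hold at most 3% palmitic acid, which dissolves in oleic acid at 25 °C, so liquid standards reproduce the sample itself.

2. Weigh out standards containing 0, 1, 2, 3 and 4% labeled acid. Warm them until clear, mix, and cool to 25 °C. Warming speeds dissolution, and this range brackets the batches.

3. Measure about ten positions per standard with the settings used for the droplets. Agreement between positions confirms mixing and shows how much scatter to expect.

4. Subtract the background and a local linear baseline from every spectrum. The C–D band is weak at these concentrations, so a sloping baseline can distort its area and width.

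5. Divide the C–D area over 2000–2300 cm⁻¹ by the area of the oleic acid band near 1655 cm⁻¹. This largely cancels differences in focus and laser power. Use spectra from droplet centers, because water also contributes near the latter band.

6. Fit a straight line to this ratio against the palmitic/oleic mass ratio of the standards. Read each droplet's mass ratio m from the line, and calculate its label percentage as 100m/(1 + m). A line is appropriate because each area scales with the amount of its acid.

7. Overlay the normalized C–D band on that of the nearest labeled standard. Ordering narrows the band and lowers its wavenumber, so a match within replicate scatter supports fluid chains.

8. Record the mean label content, its spread and the temperature, so that later batches can be compared under the same conditions.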